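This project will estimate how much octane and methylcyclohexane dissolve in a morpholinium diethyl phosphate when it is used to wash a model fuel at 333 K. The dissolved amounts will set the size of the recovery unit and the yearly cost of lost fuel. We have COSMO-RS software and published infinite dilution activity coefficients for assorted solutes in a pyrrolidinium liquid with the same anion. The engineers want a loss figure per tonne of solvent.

A quick estimate at BP-TZVPD-FINE could understate octane loss about tenfold. The mole fraction solubility of a sparingly soluble liquid is roughly 1/γ∞, and FINE inflates alkane γ∞ by about that factor in these solvents. We will therefore proceed as follows.

1. Our provisional level will be BP-SVP-AM1. Although cheapest, it is usually nearest for hydrocarbons, erring low. BP-TZVP errs further that way, and FINE's advantage lies with alcohols, ketones and ethers.
2. We will predict the published values at all three levels, generating solutes and ions to match each parametrization. With separate ions, we will halve γ∞ unless the software already has.
3. For alkanes and cycloalkanes separately, we will calculate the mean and root mean square of ln(predicted/measured), and adopt the level with the lowest root mean square. This check matters because laboratories do not all find the same ordering.
4. We will estimate each dissolved mole fraction as its activity in the fuel divided by γ∞, then convert to mass per tonne.
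5. We will repeat the sizing and costing with γ∞ doubled and halved.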